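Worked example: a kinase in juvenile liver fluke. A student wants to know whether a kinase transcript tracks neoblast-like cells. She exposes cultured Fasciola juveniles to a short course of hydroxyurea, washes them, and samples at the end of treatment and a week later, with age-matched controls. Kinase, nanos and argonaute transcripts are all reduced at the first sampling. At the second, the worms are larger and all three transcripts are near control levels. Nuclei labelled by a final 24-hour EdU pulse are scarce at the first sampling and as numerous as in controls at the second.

A fall followed by a rebound is a fair test whenever proliferation itself falls and rebounds. The test misleads when division fails to restart. This can happen after seven days of 25 mM hydroxyurea, when juveniles resume growing within three days but still have few EdU-positive nuclei. Genuine neoblast transcripts would then be expected to stay low.

Here the pulse counts returned to the control level. A final pulse reports current DNA synthesis, so the student has direct evidence of recovery and need not rely on body size. The ordinary reading applies.

She divides the normalised kinase expression in treated worms by that in controls of the same age, separately for each sampling. She then checks across biological replicates that the ratio is below one during treatment and rises towards one afterwards, as it does for nanos and argonaute. The kinase shows this pattern and should advance. A transcript that had stayed low in these worms would be a poor candidate. In situ co-localisation with a neoblast marker is the next step, since it establishes which cells express the gene.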